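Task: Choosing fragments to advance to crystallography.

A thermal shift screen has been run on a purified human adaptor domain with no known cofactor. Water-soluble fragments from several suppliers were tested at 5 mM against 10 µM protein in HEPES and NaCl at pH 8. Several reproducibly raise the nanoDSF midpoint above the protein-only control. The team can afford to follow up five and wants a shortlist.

Action: Recheck the shifts after metal removal before ranking them. Stray zinc can bind ordinary surface residues and stabilize the fold. Carried on the protein, it can inflate the baseline and obscure binders. Carried in a fragment, it can create a false hit, since 0.2 mol% contamination here supplies one equivalent. How often this matters is uncertain, so test your own stocks.

Keep untreated aliquots. Equilibrate washed Chelex in assay buffer to a stable pH, then gently mix protein, buffer and each candidate separately with about 50 mg/mL resin for an hour. Remove it, use metal-free tubes, and verify pH and concentrations. Melt both sets, with and without fragment, in matched triplicates.

Shortlist by Tm(treated, with fragment) − Tm(treated, alone). A surviving shift supports metal-independent binding. Where treatment lowers Tm beyond scatter, confirm that 1 mM EDTA mimics it, another round adds nothing, and about one equivalent of the suspected metal reverses it. If the baseline itself fell, also revisit the fragments that had appeared inactive.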